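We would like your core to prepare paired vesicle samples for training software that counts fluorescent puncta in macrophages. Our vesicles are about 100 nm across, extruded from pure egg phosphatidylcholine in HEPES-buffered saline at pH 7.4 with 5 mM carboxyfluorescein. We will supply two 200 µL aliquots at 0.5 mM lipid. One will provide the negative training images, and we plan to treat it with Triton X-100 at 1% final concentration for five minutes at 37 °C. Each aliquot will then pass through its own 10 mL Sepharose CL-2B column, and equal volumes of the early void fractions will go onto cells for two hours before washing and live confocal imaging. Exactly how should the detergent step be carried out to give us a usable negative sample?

A usable negative requires that the detergent destroy the vesicles and that neither dye nor detergent reach the collected fractions.

Incomplete dissolution is the first possibility. Adding 22 µL of 10% Triton to 200 µL gives 10% × 22/222, or about 1%. That is 10 g/L divided by 625 g/mol, or 16 mM, against 0.5 × 200/222 = 0.45 mM lipid. The ratio, 16/0.45 or about 36, far exceeds the few detergent molecules per lipid needed. Egg phosphatidylcholine is fluid at 37 °C, and there is no cholesterol or sphingomyelin to form resistant domains, so five minutes should suffice.

A subtler possibility is that the column reverses the treatment, since removing detergent can reassemble vesicles, which might recapture dye. However, Sepharose CL-2B admits both micelles and free dye, so lipid should travel late with the excess detergent. Even dilution across the entire column would leave 16 × 0.222/10, or about 0.36 mM Triton, slightly above its critical micelle concentration, and the actual band will be more concentrated. Any vesicles forming at its edge would already have fallen behind the void.

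The same separation should keep free dye from being pinocytosed into puncta and keep Triton from damaging the cells. Adding more detergent would only increase the risk of carryover. Carboxyfluorescein is water-soluble, so it should not leave labelled membrane fragments either.

The planned treatment should therefore be used. Add 22 µL of 10% Triton X-100 in the same buffer, mix without foaming, incubate for five minutes at 37 °C, and load directly. Give the positive aliquot 22 µL of buffer, and collect the same early void window from both columns. With high confidence, the negative should yield healthy macrophages showing only their native autofluorescence, which is the background the software needs to learn.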